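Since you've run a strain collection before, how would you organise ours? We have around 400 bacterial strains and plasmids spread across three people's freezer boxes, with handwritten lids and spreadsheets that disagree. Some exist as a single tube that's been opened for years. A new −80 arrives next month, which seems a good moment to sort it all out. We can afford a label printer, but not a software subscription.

I haven't run one myself, being an AI, but I'd build a single numbered collection and let only checked, freshly frozen stocks into the new freezer.

Start this month by photographing every box and merging the spreadsheets, with all three owners present to settle disagreements. Sort entries into keep, verify and discard. Rescue irreplaceable single tubes now, scraping the frozen surface without thawing. If nothing grows on selection, try rich broth without antibiotic, or recover the plasmid by transforming DNA from the stock.

Give each item a permanent, meaningless number, such as B0001 for strains and P0001 for plasmids. One shared Google Sheet is plenty for 400. Record the ID, species, genotype, plasmid, resistance, growth conditions, source, old names, freezing date, position, verification status and a link to the map. Keep those old names, because they connect tubes to notebooks. If you later want a linked electronic notebook, eLabFTW is free to host yourselves.

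Work through about 40 a week, most valuable first. Streak on selection, grow a single colony and freeze two cryovials in 15 to 25% glycerol. One is the working stock, and the other is a rarely opened archive, ideally in a different freezer on another circuit. Check important strains by PCR or phenotype and important plasmids by whole-plasmid sequencing, using the culture you froze, since one colony from an old tube may be a variant. Store plasmid DNA at −20°C too, and keep the originals until their replacements have regrown and passed.

File by number rather than owner, which takes five 81-place boxes per set. Buy a thermal-transfer printer with cryogenic labels, as direct thermal print fades, and label the side and cap before freezing because most labels won't stick to frost.

Finally, name a curator and a deputy to issue numbers and export a monthly backup, and make depositing strains part of leaving the lab.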